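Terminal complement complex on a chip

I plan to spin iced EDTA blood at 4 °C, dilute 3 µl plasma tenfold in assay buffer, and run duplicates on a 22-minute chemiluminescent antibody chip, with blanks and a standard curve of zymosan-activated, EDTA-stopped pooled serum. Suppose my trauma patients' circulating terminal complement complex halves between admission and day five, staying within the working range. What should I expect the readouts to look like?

You should see less light from the day-five samples, with interpolated concentrations about half those at admission. Blanks should stay low, standards should rise steadily, and duplicates should differ by much less than the two time points. The blank-subtracted light itself will halve only where the curve is proportional, so compare values read from the curve, multiplied by ten for the dilution.

What could disturb this is that your samples are plasma and your calibrator is serum, so other plasma components might alter the signal. However, a constant proportional bias cancels within a patient. If recovery were 80%, for example, true values of 1,000 and 500 would read as 800 and 400. To hide the fall, recovery would have to roughly double by day five, or a large background signal would have to swamp the specific one. Fibrinogen and other proteins do change after trauma, but tenfold dilution in assay buffer makes an effect that large unlikely. EDTA is diluted to roughly half a millimolar, is the same at both time points, and, together with the cold handling, limits new complex formation in the tube.

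Any remaining matrix difference would mainly shift the absolute values a little. The straightforward expectation holds: the paired readouts should fall clearly, with day-five to admission concentration ratios clustered around 0.5.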